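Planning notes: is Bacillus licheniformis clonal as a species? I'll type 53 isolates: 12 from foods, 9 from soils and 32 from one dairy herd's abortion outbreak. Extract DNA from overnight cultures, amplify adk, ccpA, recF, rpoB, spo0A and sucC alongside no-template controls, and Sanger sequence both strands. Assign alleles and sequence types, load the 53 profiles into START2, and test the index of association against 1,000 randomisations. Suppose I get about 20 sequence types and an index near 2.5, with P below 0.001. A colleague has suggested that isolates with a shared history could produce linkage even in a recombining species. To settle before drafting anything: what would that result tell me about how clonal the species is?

That result would show strong linkage in this collection, but it would not establish that the species is clonal. My colleague's objection applies, because 32 of the 53 isolates, or 60%, come from one outbreak and may be repeated samples of one strain.

The index measures how much the variance in allelic mismatches between pairs of isolates exceeds that expected for independent loci. If the outbreak is one sequence type, 496 of the 1,378 pairs, about 36%, will match at all six loci, while many others differ at most loci. That alone could give an index of this size, even with free recombination in the wider population. Finding about 20 types would fit one or two outbreak types plus mostly distinct food and soil isolates. The small P value offers no protection, since the randomisations treat all 53 isolates as independent.

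I'll check how the outbreak isolates divide among types, then repeat the test with one representative per outbreak strain, and again with one per sequence type. If linkage persists, it would support clonal structure beyond the outbreak, provided it does not just reflect separate lineages that recombine internally. If the index falls towards zero, the original signal mainly reflected repeated genotypes, although about 20 profiles give limited power to exclude linkage.

Before drafting a species-wide claim, I need more epidemiologically unrelated isolates from different places and sources.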